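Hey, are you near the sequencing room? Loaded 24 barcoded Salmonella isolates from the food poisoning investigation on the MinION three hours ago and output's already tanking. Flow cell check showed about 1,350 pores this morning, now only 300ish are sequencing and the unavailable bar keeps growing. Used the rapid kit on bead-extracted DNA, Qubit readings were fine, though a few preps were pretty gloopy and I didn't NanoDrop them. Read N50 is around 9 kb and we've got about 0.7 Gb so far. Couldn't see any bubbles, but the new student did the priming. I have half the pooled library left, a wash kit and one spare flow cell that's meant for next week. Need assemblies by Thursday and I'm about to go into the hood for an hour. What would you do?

I can't come over, but I'd pause, wash and reload. Rising unavailable pores and gloopy preps suggest blockage, which the nuclease wash often reverses.

- Start the wash now so its hour of incubation runs while you're in the hood. Keep the library cold.
- Afterwards, reprime and check pores. With roughly 700 or more, reload. If the library is viscous, bead clean it and add fresh rapid adapter first.
- If recovery is poor or it blocks again, clean up and NanoDrop the gloopy preps, then make a fresh library before risking the spare cell.

You need about 3.5 Gb for 30x across 24 isolates, and nearer 6 Gb for outbreak comparisons. Keep the existing reads and check yield per barcode, so any new library favours the weak ones.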